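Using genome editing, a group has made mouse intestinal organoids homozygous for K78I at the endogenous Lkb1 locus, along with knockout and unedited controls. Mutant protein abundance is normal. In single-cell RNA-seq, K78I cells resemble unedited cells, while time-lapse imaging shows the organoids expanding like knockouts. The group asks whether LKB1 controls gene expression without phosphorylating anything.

1. Does normal transcription establish kinase independence?

No. K78I reportedly keeps about 10% activity, and editing it into the genome does not remove that concern.

2. Doesn't knockout-like growth prove inactivity?

No. Growth control may need more activity. In tumors, K78I can restore transcription and anti-PD-1 response without slowing growth.

3. What should the group do?

It should knock in inactive D194A, checking protein abundance, localization, partner binding and phospho-SIK. Knockout-like transcription, the expected outcome, would suggest that a little catalysis suffices. Normal transcription with both alleles would support independence.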